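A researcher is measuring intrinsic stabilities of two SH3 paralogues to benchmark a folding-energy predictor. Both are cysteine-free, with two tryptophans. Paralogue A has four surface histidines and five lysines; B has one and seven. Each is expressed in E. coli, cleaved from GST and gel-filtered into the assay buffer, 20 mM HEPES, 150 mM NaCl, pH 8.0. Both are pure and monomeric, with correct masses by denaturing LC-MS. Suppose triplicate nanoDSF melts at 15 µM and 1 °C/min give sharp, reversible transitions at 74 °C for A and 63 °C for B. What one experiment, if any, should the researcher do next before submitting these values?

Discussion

The benchmark needs the stability of each polypeptide alone, so the task is to decide whether anything else could contribute to the 11 °C gap. Begin with the measurement. Small SH3 domains generally equilibrate quickly relative to a ramp of 1 °C/min, and sharp, reversible transitions from monomeric samples argue against aggregation. Two tryptophans give ample signal, and without cysteines there are no disulfides to differ.

Next consider the buffer. HEPES set to pH 8.0 at room temperature falls to roughly 7.3 to 7.5 at these transitions. Histidine pKa values also fall on heating, so exposed histidines remain mostly neutral, while lysines remain mostly charged. The difference of two lysines belongs to the sequences and is something the predictor should handle. Correct masses exclude covalent modification and faulty cleavage.

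What those masses cannot exclude is a noncovalent ligand, because denaturing LC-MS strips it away. Four neutral histidines on a domain this small could place two or three close enough to bind zinc, nickel or copper, whereas B's single histidine is much less capable. Metal bound preferentially to the folded state would raise A's melting temperature while leaving the transition sharp, reversible and reproducible. GST purification avoids the obvious nickel source, and gel filtration removes loosely held ions, which lowers the risk. Nevertheless, a tight site could retain metal from the cells or reagents, and this buffer contains nothing that competes for it. None of the existing checks would reveal that.

The researcher should therefore repeat the melts once with 1 mM EDTA, adjusted to the same pH, beside untreated samples, with B serving as the comparison for nonspecific effects. More likely than not, both values will hold and can be submitted unchanged. If A drops while B stays put, the original 74 °C included stabilisation by metal, and the values measured in EDTA are the ones to submit.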